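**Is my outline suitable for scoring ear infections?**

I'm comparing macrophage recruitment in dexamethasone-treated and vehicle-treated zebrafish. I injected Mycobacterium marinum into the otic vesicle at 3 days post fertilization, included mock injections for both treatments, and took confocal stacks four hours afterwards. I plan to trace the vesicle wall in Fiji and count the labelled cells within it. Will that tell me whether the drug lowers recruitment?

**Best answer:** Yes, go ahead with that outline. The wall becomes a misleading boundary in four-day-old larvae, whose macrophages cross it less readily and pile up in the neighbouring tissue. That tissue then has to be counted too. You injected on day three, when an interior count at four hours can reveal reduced recruitment.

Count the cells within each vesicle. For each treatment, subtract the mean of its mock-injected larvae from the mean of its infected larvae, and compare those net values between dexamethasone and vehicle.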